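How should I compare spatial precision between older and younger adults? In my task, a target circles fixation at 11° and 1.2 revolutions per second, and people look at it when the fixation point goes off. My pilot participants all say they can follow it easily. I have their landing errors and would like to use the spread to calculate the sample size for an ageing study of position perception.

Slow the target before calculating anything. Yours travels at about 83°/s, where saccades fall roughly a third short and scatter more, although attention still follows. An age difference could then reflect saccade programming.

Choose the lowest acceptable gain (amplitude divided by radius). For 0.85, limit linear speed to about 20°/s. The maximum rate is 20/(2πR), which gives 0.29 rev/s at R = 11° and halves whenever radius doubles. These are provisional values, so check gain around that speed in both age groups, retaining short saccades. Base your sample size on those new errors.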